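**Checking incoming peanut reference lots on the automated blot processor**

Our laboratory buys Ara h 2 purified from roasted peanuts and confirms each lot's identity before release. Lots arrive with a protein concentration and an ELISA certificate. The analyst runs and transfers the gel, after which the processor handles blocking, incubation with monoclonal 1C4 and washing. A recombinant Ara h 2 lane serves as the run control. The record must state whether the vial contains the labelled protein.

1. **Reduce every lot before loading.** Add one volume of 4× SDS buffer containing 300 mM DTT to three of sample, and heat at 95 °C for 10 minutes. Otherwise 1C4 can leave an authentic lot completely undetected. The ELISA certificate and the protein's many disulfides warrant no exception.
2. **Include a previously accepted natural lot.** The recombinant appears even when DTT is forgotten, so it shows only that transfer and detection worked.
3. **Load 2 µg per lane and stain a twin gel with Coomassie.** This distinguishes missing protein from missing signal.
4. **Accept identity on reduced bands near 16–18 kDa.** Two isoforms are expected. Do not estimate content against the recombinant, because recognition may differ.
5. **Investigate blanks before rejecting a lot.** Repeat with fresh DTT and, where available, a polyclonal antibody. Positive staining and polyclonal binding implicate the monoclonal's recognition of its epitope.
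6. **Compare both buffers on natural protein whenever the antibody changes.** This rule rests on limited, qualitative evidence for 1C4, and reduction destroys the epitopes of some other antibodies.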